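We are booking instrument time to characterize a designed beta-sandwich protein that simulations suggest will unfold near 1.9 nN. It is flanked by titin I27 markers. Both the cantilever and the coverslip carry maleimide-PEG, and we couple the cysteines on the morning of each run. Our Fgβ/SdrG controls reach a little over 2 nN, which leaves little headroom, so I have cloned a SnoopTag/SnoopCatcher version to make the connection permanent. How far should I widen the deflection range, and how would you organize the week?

Leave the range as it is. The permanent connection is likely to give you less headroom, possibly too little to unfold your protein.

A newly formed maleimide-thiol adduct is relatively weak until its succinimide ring hydrolyzes, a reaction that tension accelerates. SdrG releases and rebinds, so surviving anchors, particularly on the cantilever, get repeated chances to strengthen. Your best control curves probably depend on that. A SnoopCatcher tether is destroyed in its first retraction, with little time for the rings to open. The evidence is limited and the mechanism indirect, so I would spend the week as follows.

1. Map the connections on both sides, recording which adducts will have been hydrolyzed or stretched. With morning coupling, assume both ends start largely closed. Either one can cap the force.

2. Pilot the new construct on untreated anchors with your usual cantilevers. There is no general correction factor, so find out how often it reaches 1.9 nN.

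3. If it falls short, collect the main dataset with SdrG. Should covalent pickup be essential, try another anchor chemistry at both ends, mildly alkaline hydrolysis after conjugation, or pre-stretching below the breaking force. Validate whichever you choose, especially protein folding after alkali.

4. Accept only single tethers with the expected I27 sawtooth. Calculate loading rate as v × dF/dz, where v is retraction speed and dF/dz is the slope of force against piezo displacement immediately before detachment. Compare medians and upper percentiles at matching rates, because record values climb as curves accumulate.

5. Measure the SnoopTag construct with and without pre-hydrolysis of both surfaces. Improvement points to the closed adduct. Unchanged forces suggest that hydrolysis was incomplete or something else is breaking.

6. If the sandwich never opens, state the forces it actually experienced. Covalent attachment alone does not justify writing "stable beyond 2 nN."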